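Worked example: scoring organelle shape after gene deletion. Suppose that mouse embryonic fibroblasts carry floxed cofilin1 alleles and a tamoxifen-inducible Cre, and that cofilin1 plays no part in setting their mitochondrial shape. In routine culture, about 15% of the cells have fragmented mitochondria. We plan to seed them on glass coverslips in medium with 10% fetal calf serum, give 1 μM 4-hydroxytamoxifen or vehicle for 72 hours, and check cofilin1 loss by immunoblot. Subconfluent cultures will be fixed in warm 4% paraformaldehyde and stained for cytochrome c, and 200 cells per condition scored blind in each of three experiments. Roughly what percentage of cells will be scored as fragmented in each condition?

If cofilin1 has no role in mitochondrial shape, I need something else in the treated dishes to move the score, and my first candidate is the 4-hydroxytamoxifen. It is a lipophilic amine that can disturb mitochondrial membranes and respiration, which could cause fragmentation. Those effects generally need concentrations approaching 10 μM or more, though. Here I have 1 μM, a routine induction dose for fibroblasts, and binding to serum proteins lowers the free concentration further. To double the score, the drug would have to fragment the networks in nearly a fifth of the otherwise normal cells, which seems unlikely at this exposure.

I also wonder about Cre, since sustained activity can damage DNA and stress cells. Over 72 hours, I would expect at most some slowing of growth and a few extra unhealthy cells, probably shifting the score by no more than a few points. Cells carrying inducible Cre without floxed alleles, treated identically, would reveal either effect if an unexpected difference appeared.

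So I expect roughly 15% fragmented cells with vehicle and roughly 15% with 4-hydroxytamoxifen, even when the immunoblot confirms cofilin1 loss. That is about 30 of each 200 cells, with individual experiments falling roughly between 10% and 20%.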